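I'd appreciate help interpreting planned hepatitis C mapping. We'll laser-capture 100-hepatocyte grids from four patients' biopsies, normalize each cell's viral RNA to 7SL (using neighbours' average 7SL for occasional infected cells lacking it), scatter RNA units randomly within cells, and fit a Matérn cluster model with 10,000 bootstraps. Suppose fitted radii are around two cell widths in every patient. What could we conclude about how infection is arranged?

Your RNA starts in a hepatocyte, part of which is left outside the section, and more is lost during capture and extraction. Normalizing to 7SL corrects much of that shared loss. Where 7SL is missing, borrowing the neighbours' average could introduce some spatial smoothing. However, you borrow only the denominator, so it changes the amount assigned to an already positive cell and cannot make a negative neighbour positive. Occasional substitutions are very unlikely to set the radius in all four patients.

Next, each cell's RNA becomes a set of randomly scattered points. This creates clustering by itself, because even an isolated infected cell becomes a tight cloud, and bootstrapping would not remove that. The size matters, though. Such clouds have a radius of roughly half a cell width. Your radius is four times that, covering about sixteen times the area, so it requires neighbouring cells to carry RNA together. Shuffling whole-cell values among grid positions and refitting would show that baseline directly.

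RNA could also land in the wrong tube if a cut includes a sliver of the adjacent cell. That would mostly give a faint rim around a strongly positive cell. Since your fit is weighted by RNA units, stretching the radius to two cells would require a large share of the signal to move beyond immediate neighbours, which is implausible with ordinary laser capture.

You could reasonably conclude that infection is locally clustered in these biopsies, on a similar scale in all four patients. The fitted patches are about four cells across, covering roughly a dozen hepatocytes in the section, though not all need be infected. This is a two-dimensional estimate, and grids ten cells wide say little about much larger patterns. The arrangement fits local spread from scattered founder cells, but does not distinguish direct cell-to-cell transfer from short-range virion spread or patches of susceptible cells.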